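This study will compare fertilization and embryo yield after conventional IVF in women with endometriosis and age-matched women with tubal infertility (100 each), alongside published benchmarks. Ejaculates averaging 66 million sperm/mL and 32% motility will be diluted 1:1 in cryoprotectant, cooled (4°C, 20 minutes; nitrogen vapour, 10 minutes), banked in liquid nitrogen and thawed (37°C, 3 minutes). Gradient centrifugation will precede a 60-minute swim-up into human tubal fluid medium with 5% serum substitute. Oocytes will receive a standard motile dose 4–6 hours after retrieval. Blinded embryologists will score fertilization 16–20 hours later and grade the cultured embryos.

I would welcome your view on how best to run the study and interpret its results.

Let's follow the sperm through each step. The cryoprotectant imposes osmotic stress going in and coming out, while cooling, ice and thawing damage membranes and trigger premature capacitation. Could storage itself therefore depress fertilization and embryo yield? We might lose roughly half the motility, but the gradient removes dead cells and most cryoprotectant, the swim-up selects functioning survivors, and we then standardize the motile dose. Those survivors would have to be substantially impaired to change the outcome. Their shorter lifespan matters little when we place them directly beside oocytes.

Spinning adds some oxidative stress, and the warm bicarbonate medium and serum protein promote capacitation, which we want anyway. With gradual dilution, a wash to remove gradient particles, embryo-tested plastic and prompt insemination, none should cause trouble.

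Could we run short of sperm? We start with about 21 million motile cells per mL, leaving roughly 5 million after dilution and thawing. Even 10% recovery gives about half a million per thawed mL, enough for several oocytes. We should simply bank extra for poorer samples.

So we can run this as planned, expecting fertilization in the usual range, roughly 60–70% in the tubal group. We should report two-pronuclear zygotes per inseminated oocyte and usable embryos both per zygote and per retrieval, since endometriosis may reduce oocyte numbers. Both groups share the sperm handling, so we can read a difference as associated with endometriosis, using the benchmarks as context. Freezing should cost us sperm numbers without materially lowering fertilization or embryo yield.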